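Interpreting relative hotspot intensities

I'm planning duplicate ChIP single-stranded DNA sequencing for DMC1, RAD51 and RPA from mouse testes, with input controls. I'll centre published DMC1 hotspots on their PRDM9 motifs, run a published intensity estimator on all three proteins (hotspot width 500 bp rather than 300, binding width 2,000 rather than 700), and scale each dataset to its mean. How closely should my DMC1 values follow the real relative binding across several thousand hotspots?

My first question is what the wider windows let in. DMC1 covers resected DNA extending roughly one to two kilobases on either side of a break, so a 2,000 bp binding width is still on the scale of the real signal. Widening the hotspot from 300 to 500 bp just allows a little more spread in break positions. If I capture a somewhat different fraction of a similarly shaped profile at every hotspot, scaling to the mean removes that factor.

Could added background change the ranking? It would have to vary between sites by an amount comparable to their signal. Single-stranded DNA selection suppresses most double-stranded background, and real signal has a characteristic strand asymmetry around the motif. With hotspot strengths spanning roughly two orders of magnitude, I would expect the extra background to matter mainly for the weakest sites, and the input will help flag unusual regions.

I also wonder about neighbours. Mouse hotspots number in the tens of thousands at most, giving an average spacing of roughly 100 kb. Even allowing for clustering, only a small minority will have another close enough to contribute, and I can flag those from the coordinates.

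So I expect the DMC1 values to follow real relative binding closely, with a correlation of roughly 0.9 or better given good enrichment, and most proportional scatter at weak hotspots. I would keep the planned settings. The values describe occupancy, which combines break frequency with how long DMC1 stays, and mean scaling makes them relative within each protein.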